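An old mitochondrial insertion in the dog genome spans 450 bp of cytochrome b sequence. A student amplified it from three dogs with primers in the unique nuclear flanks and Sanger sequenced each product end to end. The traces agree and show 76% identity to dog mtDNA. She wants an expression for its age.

Insertions can look too young when mitochondrial reads overwrite them during assembly. These bases came directly from flank-primed products, so the ordinary calculation applies.

The two sequences began identical and then changed independently. Their Kimura distance after time t is therefore K = Vmt × t + Vnuc × t, giving t = K/(Vmt + Vnuc). Take Vnuc as about 2.2 × 10⁻⁹ per site per year. For Vmt, average this segment's distance divided by twice the divergence time over related species pairs. Report the age as a range.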